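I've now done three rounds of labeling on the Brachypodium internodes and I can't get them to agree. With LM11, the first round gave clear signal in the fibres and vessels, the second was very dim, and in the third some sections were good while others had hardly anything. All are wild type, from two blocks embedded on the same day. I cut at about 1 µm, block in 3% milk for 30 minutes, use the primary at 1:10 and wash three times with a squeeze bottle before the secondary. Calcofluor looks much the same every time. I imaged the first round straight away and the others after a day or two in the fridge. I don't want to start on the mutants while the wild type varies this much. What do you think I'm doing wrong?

My best bet is the wait before imaging, since your only good round was the one you imaged fresh. Steady Calcofluor shows that the walls are there, but says little about the antibodies. I'd consider these causes, in order:

1. The signal may be fading in storage, especially with FITC or a buffer mount. Use an antifade such as Citifluor AF1, keep slides dark and image the same day.
2. Uneven washing or drying would better explain the variation within round three. Replace the squeeze bottle with three 5 minute washes in a jar, and incubate in a humid box with a PAP pen ring keeping every section covered.
3. The blocks may differ in fixation or infiltration. Check whether the dim sections all came from one, and recut from the better block if so.

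To separate these, label sections from both blocks together with gentle washes and a no-primary control. Image immediately, then again after two days in the fridge at identical settings, using unexposed neighbouring sections. A drop points to storage, a consistent gap between blocks to embedding, and scatter among neighbours to handling.

If everything is dim even when fresh, try new secondary and then new LM11. Ordinary PBS or TBS is fine, but if your buffer is the 500 mM NaCl recipe for CCRC antibodies, try 100 mM for the washes and secondary, as high salt can make LM antibodies bind inconsistently. Your dilution and blocking are fine. When you start the mutants, put wild type on every slide.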